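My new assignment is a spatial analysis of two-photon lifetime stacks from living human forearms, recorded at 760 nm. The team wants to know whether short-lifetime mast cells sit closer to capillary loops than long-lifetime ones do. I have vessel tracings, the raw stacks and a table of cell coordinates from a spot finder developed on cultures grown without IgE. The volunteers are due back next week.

My distances will describe only the cells that reached the table. Although long-lifetime cells are brighter in such cultures, in dermis they give only about 40% of the short-lifetime signal. They will vanish first wherever depth or overlying blood weakens the image, which could create a spatial pattern by itself.

So I will first search the collagen gaps for faint, round, granular cells about 10 µm across, and compare the groups' counts at equal depths. That also checks the ratio, which is not established across instruments.

For next week, I will multiply the old exposure by required photons / observed photons, taking binned counts from long-lifetime cells in the darker regions and leaving the safe power unchanged. They will probably need almost three times as long as their bright neighbors. I will tune the spot finder on them too, then rescan some fields longer with a lower threshold.

Once the long-lifetime fraction stops rising, I can calculate nearest-vessel distances and compare the groups within each volunteer and depth band.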